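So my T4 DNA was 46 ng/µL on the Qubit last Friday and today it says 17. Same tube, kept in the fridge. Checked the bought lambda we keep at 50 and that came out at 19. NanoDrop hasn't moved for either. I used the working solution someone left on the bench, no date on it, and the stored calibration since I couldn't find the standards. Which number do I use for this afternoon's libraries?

Use 46 ng/µL as your Qubit value. Your lambda read 38% of its known value and the T4 read 37% of Friday's, so both have dropped by the same factor while the NanoDrop hasn't moved. That points to the assay, and your DNA is almost certainly fine. Correcting the T4 against the lambda gives about 45, which agrees nicely.

The likeliest culprit is the undated working solution, since the diluted dye deteriorates on the bench and is meant to be used the day it's made. The stored calibration may also contribute, because it came from a different batch of solution.

If you have ten minutes, make fresh working solution with the dye at 1:200 in its matching buffer, and read 2 µL of each DNA in 198 µL after two minutes at room temperature. Recalibrate if you can borrow standards for the same assay. Otherwise, let the lambda be your check. If it reads near 50, take the new T4 reading, and if it's still off, multiply the T4 reading by 50 divided by the lambda reading.

If there's no fresh reagent, just go ahead at 46, which is about 2.2 µL per nominal 100 ng. Bin the old solution, and remeasure any other samples that were read with it before they go into libraries.

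Separately, even a working Qubit appears to read wild-type T4 about threefold low, probably because its modified bases interfere with the dye. If your prep is clean and RNA-free and the NanoDrop shows that gap for T4 alone, use the NanoDrop value where true mass matters, as when mixing genomes.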